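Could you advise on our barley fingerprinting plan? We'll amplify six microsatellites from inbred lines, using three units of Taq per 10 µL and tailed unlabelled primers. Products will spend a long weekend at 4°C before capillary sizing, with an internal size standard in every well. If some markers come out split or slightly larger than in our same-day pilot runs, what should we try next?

Most people would blame run-to-run migration, but your internal standard should correct for ordinary drift of that kind.

I would look at the weekend, during which everything needed for a reaction remains in the tube. Left together, such components tend to deplete the species you meant to measure and build up another, and cold may only slow them. Even at −80°C, the plasma protein apolipoprotein F gradually leaves its carrier particles and shows up as a separate peak, making the original pool look too small.

Your original pool is the correctly A-tailed allele, and a storage product beside it could make a pure line look mixed. In some human STR assays, that product is one base longer, probably because Taq adds a second untemplated base. It forms even at 4°C and can ultimately replace the allele. Generous enzyme and primer tails both favour it, so I would suspect it in your barley too.

Reamplify, and size one aliquot at once. Immediately add EDTA to about 3 mM to a second, leave a third untreated, and refrigerate those two over the weekend. Continued addition should increase the longer peak's share only in the untreated tube. If so, quench or freeze every plate straight after cycling, reduce Taq to the least that completes normal tailing, and try untailed primers at the affected markers.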